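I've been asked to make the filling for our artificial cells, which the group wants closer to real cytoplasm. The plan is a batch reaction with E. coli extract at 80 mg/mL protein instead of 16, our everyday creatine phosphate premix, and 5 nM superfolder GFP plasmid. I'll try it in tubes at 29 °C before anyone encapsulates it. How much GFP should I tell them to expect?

It's tempting to say five times as much. But I'd be multiplying the machinery and leaving its supplies at levels chosen for a much thinner mixture. When proportions change that far, the old settings needn't be anywhere near the best ones, and more catalyst needn't mean more product.

Reasoning alone won't give me the direction, but for this system it's known. With ordinary nucleoside triphosphate (NTP) levels, the dense reaction can make only about a fifth as much as the dilute one. Nobody is sure why. If I passed that mixture on, the group could spend weeks blaming encapsulation for dim cells.

So my forecast is a large drop, much of it recoverable, because thicker extract has a higher NTP optimum. I'll make a premix without NTPs and start at double strength: 2 mM each of ATP and GTP, about 1.3 mM each of CTP and UTP, and roughly 14 mM added magnesium. I'll bracket that with single and triple strength at both extract concentrations, without being put off if the high doses inhibit the dilute tubes. Then I'll retune magnesium at the best dose for 80 mg/mL and hand over that recipe.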